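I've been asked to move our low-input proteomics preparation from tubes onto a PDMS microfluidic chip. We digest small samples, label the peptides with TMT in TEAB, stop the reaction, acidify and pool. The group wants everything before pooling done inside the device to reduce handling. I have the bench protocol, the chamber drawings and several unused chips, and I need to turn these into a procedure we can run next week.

The step I most need to change is the quench. Copying our bench protocol would put hydroxylamine and then formic acid inside PDMS, which can turn channels dark and fill them with bubbles that shift liquid or stop flow. I would instinctively blame carbon dioxide from TEAB and start altering buffers or pressures. Yet using Tris as the quencher avoids the trouble even with TEAB and 5% formic acid, so that comes first. Its primary amine will mop up the unused tag.

Working from the beginning, I'll give the channels an hour in 0.01% dodecyl maltoside, followed by rinsing and drying. Albumin is out because it would compete for label and sharply reduce identifications. I'll skip protease inhibitors so that digestion goes further. Since PDMS loses neat acetonitrile rapidly, I'll deliver freshly mixed TMT in 10% acetonitrile with 100 mM TEAB and label for an hour.

For additions, I multiply the current volume by target / (stock − target). With labeling volume V, reaching 50 mM from 200 mM Tris at pH 8 takes V/3. Then I must shake for a whole hour. Our usual 15 minutes could expire before the chamber has even mixed.

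Next I'll add 4V/3 of 10% formic acid, so the drawings must show room for about 2.7V. With acid-cleavable surfactant, I'll incubate for 55 minutes at 40 °C, though other samples may need less. After that I can pool and desalt on C18.

I shouldn't overstate the case. The incompatibility rests on visual observations from one platform, and hydroxylamine decomposing in acid is only a proposed explanation. My first chip will therefore be a blank, photographed at each step. If it bubbles or darkens, I'll drop the quencher and TEAB one at a time. I'll also introduce unlabeled peptide after the Tris hour and raise the time or concentration if it gets tagged. Finally, I'll search with TMT as a variable modification and tally complete labeling separately, since a peptide with one tag may still have free amines.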